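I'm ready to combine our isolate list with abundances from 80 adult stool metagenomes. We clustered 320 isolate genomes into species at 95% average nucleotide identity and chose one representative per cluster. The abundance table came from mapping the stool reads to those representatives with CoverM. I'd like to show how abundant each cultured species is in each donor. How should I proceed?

Join the tables directly by representative genome. Labels need extra checking when abundances come from a marker profiler such as MetaPhlAn, which can report an organism under a different bin from its nearest whole-genome match. In that case, you would profile simulated isolate reads first.

Your reads were mapped to your own genomes, so the rows already carry your identifiers and that check is unnecessary. Look up each isolate's cluster, attach its representative's abundances, and plot species by donor, counting each cluster once even when it contains several isolates.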